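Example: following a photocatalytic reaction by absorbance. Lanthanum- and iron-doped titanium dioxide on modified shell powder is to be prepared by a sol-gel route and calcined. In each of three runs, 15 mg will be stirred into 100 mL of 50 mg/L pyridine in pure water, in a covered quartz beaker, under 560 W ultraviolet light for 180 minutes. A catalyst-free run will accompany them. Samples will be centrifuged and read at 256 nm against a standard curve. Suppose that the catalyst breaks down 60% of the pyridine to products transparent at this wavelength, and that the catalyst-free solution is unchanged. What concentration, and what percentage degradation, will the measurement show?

The reading at 256 nm responds to pyridine remaining in solution, plus anything else that absorbs or scatters there. The sample initially contains 5 mg of pyridine, about 0.63 mM, giving an absorbance of roughly 1.7 in a 1 cm cell. Destroying 60% removes 3 mg. The products are transparent, and the unchanged catalyst-free run excludes appreciable evaporation or direct photolysis.

Pyridine bound to the powder would be spun out and counted as degraded. To mimic the whole loss, however, 15 mg of solid would have to hold 200 mg/g. Assuming roughly 50 m²/g and 0.4 nm² per molecule, even a full monolayer holds only about 16 mg/g, or 0.25 mg in total. That is five percentage points, and water competes strongly for oxide and carbonate surfaces, so the actual uptake should be considerably smaller. An inactive powder would leave the reading close to 50 mg/L.

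Fine titania left after centrifugation would act in the opposite direction, since it absorbs strongly at this wavelength. A residual absorbance of 0.03 would add about 1 mg/L, hiding two percentage points. Calcined particles supported on shell powder should sediment well, so an error much larger than this is unlikely with proper centrifugation.

Protonation could also raise the reading, because pyridinium absorbs roughly twice as strongly as pyridine. With a pKa near 5.2, though, a substantial error requires the pH to fall to about 6 or below. The solution starts near neutral or mildly alkaline, and both the basic shell material and ammonia released from the ring oppose acidification. Samples and standards should therefore contain essentially the same neutral species.

The measurement should show about 20 mg/L of pyridine, corresponding to about 60% degradation, with these effects shifting it by a few percentage points at most.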